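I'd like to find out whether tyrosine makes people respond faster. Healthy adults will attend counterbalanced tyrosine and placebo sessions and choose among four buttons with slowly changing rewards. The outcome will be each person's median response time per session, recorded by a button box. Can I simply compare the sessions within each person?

You can. The complication in this task concerns exploration inferred from a choice model. In healthy adults, tyrosine's estimated effect on favouring less-known options goes from about zero to a borderline decrease when a last-choice bonus is replaced by a fading history of choices.

Your response times come directly from the button box, so assumptions about repetition never enter them. Apply your preset exclusions, calculate the session medians and subtract placebo from tyrosine for each person. Run your paired test and report the average difference in milliseconds with its confidence interval.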